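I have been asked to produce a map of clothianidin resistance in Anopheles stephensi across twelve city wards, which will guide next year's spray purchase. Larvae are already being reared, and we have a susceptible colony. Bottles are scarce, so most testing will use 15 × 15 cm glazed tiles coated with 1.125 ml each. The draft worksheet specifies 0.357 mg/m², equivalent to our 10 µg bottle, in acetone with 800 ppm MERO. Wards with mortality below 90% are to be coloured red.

A red ward only means something if these tiles kill susceptible mosquitoes, and I doubt they will. Matching by area would be reasonable for an insecticide in plain acetone. Clothianidin needs MERO, and at 800 ppm it could be over a hundred times weaker on tiles. I could colour the whole city red without any resistance being present.

First I'll settle the MERO, since it matters much more on tiles than in bottles. I'll start at 2000 ppm, check that our colony tolerates MERO-only tiles, and use that diluent throughout. Even then I expect roughly a tenfold shortfall, so the insecticide dose must change too.

Next I need a wide curve from the susceptible colony. Spreading 1.125 ml over 0.0225 m² makes the dose in mg/m² 50 times the concentration in mg/ml. Starting at 10 mg/ml and diluting fivefold gives 500, 100, 20, 4, 0.8, 0.16, 0.032 and 0.0064 mg/m². I'll dry for an hour, expose for 30 minutes and score at 24 hours. The LC50 may be near 1 mg/m², but the evidence for that is slim, and our own curve must decide.

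Then I'll add doses around the transition and check that mortality levels off near 100% on independently coated batches, since these deposits can be erratic. Twice the fitted LC99.9 becomes my provisional discriminating dose, and dividing by 50 gives the coating concentration. After that, MERO, volume and timings stay fixed.

Every field run gets susceptible controls and some of our standard bottles. The bottles need reference mosquitoes too, especially if drying is cut short. If the reference survives, I'll suspect the assay. Topical application can help separate poor delivery from resistance.

Tile doses aren't validated, so I'll label the map provisional and confirm red wards in standard bottles before anyone changes the order.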